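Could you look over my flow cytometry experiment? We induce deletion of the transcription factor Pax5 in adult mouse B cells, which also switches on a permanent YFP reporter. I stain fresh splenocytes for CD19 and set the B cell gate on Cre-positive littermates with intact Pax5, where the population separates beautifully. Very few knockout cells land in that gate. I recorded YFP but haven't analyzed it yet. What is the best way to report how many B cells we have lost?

First establish whether the cells have left the spleen or merely left your gate. PAX5 activates Cd19, so deleting it can leave living cells with too little CD19 to score. Your littermates prove only that the panel detects normal levels.

1. Gate live single cells on YFP without using CD19. Then compare their CD19 signal with a knockout sample stained with everything except that antibody. This is the decisive check, because it exposes dim and negative cells that your gate discards.
2. Optimize detection on knockout cells by titrating the antibody and trying a brighter fluorophore. Apply the chosen panel to both genotypes.
3. Add other markers, such as B220 and IgM, bearing in mind that these may also change. YFP records ancestry, and the cells may have differentiated.
4. Calculate cells per spleen as the fraction of live cells in the gate multiplied by the total live cell count. Report CD19 intensity separately, using identically processed samples.

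Until then, write that fewer CD19-positive cells were detected with this panel.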